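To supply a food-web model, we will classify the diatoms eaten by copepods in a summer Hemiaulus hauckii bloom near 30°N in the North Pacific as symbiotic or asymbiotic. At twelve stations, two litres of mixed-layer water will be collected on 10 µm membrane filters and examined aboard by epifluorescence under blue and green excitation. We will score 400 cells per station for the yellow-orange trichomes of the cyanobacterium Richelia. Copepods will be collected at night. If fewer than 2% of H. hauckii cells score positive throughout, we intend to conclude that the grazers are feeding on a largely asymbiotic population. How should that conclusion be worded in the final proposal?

The counting effort is adequate. At 400 cells per station, a truly common, visible symbiont would not be missed by chance, even allowing for cells in a chain being related. Two litres should supply enough cells in a bloom, and a 10 µm membrane should retain the chains. Filtration may break them, but Richelia lies inside the Hemiaulus frustule and is unlikely to be washed out of intact cells.

The weak step is treating a pigment as a census of its owner. Yellow-orange emission reports phycoerythrin, which serves light harvesting and varies with light history and physiological condition. A weakly pigmented trichome in bright summer surface water could be lost against the host's chloroplasts. Examining filters aboard limits storage fading, but cannot reveal pigment that was scarce to begin with. Blue and green excitation both rely on the same pigments, and twelve stations would repeat the same bias. Bright Trichodesmium on the filter would vindicate the microscope only.

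This is a risk rather than a demonstrated failure, but it matters because H. hauckii commonly hosts Richelia, and nitrogen fixation helps explain its blooms in such nutrient-poor water. Near-total absence would be surprising, and a mistaken classification would remove a source of new nitrogen from the model. Evidence independent of pigment is therefore warranted.

Night collection of copepods is less troubling, since host symbiotic status should not switch over hours. Selective grazing would need to be very strong to turn a 2% minority into most of the Hemiaulus eaten. Nevertheless, water samples describe available food.

Write: “Fewer than 2% of mixed-layer H. hauckii cells contained detectably fluorescent Richelia. We will classify the population available to grazers as largely asymbiotic only if host-normalised, Hemiaulus-associated Richelia nifH abundance is also correspondingly low.” Collect a parallel filter at each station for that qPCR. I am confident that fluorescence alone cannot establish absence, though unsure how often it would miss symbionts here.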